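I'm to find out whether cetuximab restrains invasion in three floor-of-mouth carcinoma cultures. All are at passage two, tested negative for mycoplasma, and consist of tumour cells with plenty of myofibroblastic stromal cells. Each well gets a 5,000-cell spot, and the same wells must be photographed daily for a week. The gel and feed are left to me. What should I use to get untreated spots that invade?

With patient material, everyone asks about mycoplasma first, but these cultures have already been cleared.

What concerns me is that I'll be measuring the size of something whose support it can reshape. Strongly contractile cells, concentrated in one place, can reel in any network that gives them purchase. A smaller outline then has two possible explanations, less outgrowth or more pulling, and an area measurement can't separate them.

The myofibroblasts are my likely pullers. If I added collagen I to make the spots invasive, they would probably become more active and engage its fibres through integrins. Whatever the precise mechanism, such gels tend to contract and break down after about five days. A collapsed treated well would look like a success for cetuximab, while collapsed controls could conceal a true effect.

I won't add collagen, then, even at a modest dose, since none is known to be safe. The gel will be pure Matrigel at 4 mg/mL, allowed two hours to set, with the cells spotted on top, and the medium will drive invasion. I'll grow cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% serum, centrifuge their medium, filter it at 0.22 µm and mix it 1:1 with complete Endothelial Cell Growth Medium 2. The recipe rests on few patients, so each isolate gets untreated wells that I'll watch for retraction through day seven.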